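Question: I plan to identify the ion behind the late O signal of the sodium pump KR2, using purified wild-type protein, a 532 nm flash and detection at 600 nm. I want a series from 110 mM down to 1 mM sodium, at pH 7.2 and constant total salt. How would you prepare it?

Best answer: At the bottom of your series, nearly all the salt will be a stand-in. When a stand-in shares the activity you're testing, the contrast fades. Mouse geneticists meet this with one conditional Atf4 line, where DNA inserted to permit deletion already silences the gene in the controls, so deletion looks ineffective.

Your risk would be choosing KCl. Any response to it would flatten the sodium dependence, and you'd be tempted to explain the remainder with residual sodium or protons.

Potassium can be a weak substrate for KR2. At around 100 mM, it probably accounts for a small O signal that is barely detectable in 1 mM sodium alone. Groups have had differing results, so try it yourself.

Balance the series with N-methyl-D-glucamine, which isn't transported. At 1 mM sodium, add a potassium-balanced sample of equal pH and ionic strength, and follow any excess with a potassium titration. If O disappears, don't infer proton pumping, because amplitude and transport can change separately. Test protons by recording currents at low sodium across intracellular pH 6 to 9, alongside a known proton pump.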